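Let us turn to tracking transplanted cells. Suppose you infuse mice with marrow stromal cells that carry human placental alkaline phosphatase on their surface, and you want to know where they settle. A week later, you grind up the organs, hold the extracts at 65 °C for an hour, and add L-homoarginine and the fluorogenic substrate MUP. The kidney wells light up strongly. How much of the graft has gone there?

Possibly none of it has. We expect heat and inhibitor to silence the host's phosphatases, yet mouse kidney can stay highly active after both. The evidence is limited, so check your own strain. Run kidneys from several mice infused with vehicle alone, and subtract their mean activity per milligram of protein from that of the recipients. Then stain sections from both groups for the marker, or measure its mRNA. You need an excess over vehicle and that independent confirmation. Until you have both, regard those bright wells as probable background.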